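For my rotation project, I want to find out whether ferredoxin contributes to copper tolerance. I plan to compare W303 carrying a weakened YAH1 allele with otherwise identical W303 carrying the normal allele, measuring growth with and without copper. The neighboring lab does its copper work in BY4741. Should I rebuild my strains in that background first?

A hasty verdict that W303 is unsuitable would confuse two different experiments. W303 hides protection by extra ferredoxin, which shows up in BY4741 and depends on its Hap1 defect. You are reducing ferredoxin function, and that does make W303 sensitive to copper.

Choose a dose that barely inhibits your wild type, around 0.7–1 mM. Grow independent cultures of both strains, and express each strain's growth relative to its own untreated control to allow for any baseline slowness. Go ahead with your W303 pair.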